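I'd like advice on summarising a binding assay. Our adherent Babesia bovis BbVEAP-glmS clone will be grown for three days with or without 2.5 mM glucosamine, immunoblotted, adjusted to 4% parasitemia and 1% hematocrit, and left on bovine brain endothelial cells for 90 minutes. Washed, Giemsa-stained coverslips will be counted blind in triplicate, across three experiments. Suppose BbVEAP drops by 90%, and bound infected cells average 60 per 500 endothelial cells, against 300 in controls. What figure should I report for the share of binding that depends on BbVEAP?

Report about 80%, calculated as (300 − 60)/300. Work out the reduction within each experiment, then give the mean and spread of those three values.

Your treated cultures differ in glucosamine exposure as well as BbVEAP, so could the sugar itself reduce adhesion? It would need a large effect to alter the conclusion. If it alone cut binding by 20%, the baseline would become 240 and your figure would still be 75%. A much larger effect seems unlikely, because 2.5 mM is an ordinary glmS working dose, the three-day exposure is of the parasite culture and not the endothelium, and matching parasitemia offsets differences in parasite numbers. The parental line with and without glucosamine would measure any such contribution.

Don't scale the figure up for the remaining 10% of protein, since binding need not be proportional to abundance. Suitable wording would be: “Glucosamine-induced knockdown lowered BbVEAP by 90% and reduced endothelial binding by approximately 80% relative to untreated cultures.”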